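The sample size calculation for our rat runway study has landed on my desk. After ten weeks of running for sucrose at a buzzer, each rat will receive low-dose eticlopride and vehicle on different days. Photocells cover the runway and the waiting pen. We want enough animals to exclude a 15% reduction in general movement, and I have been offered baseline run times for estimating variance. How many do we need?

Using those times would make a polished, signalled response the proxy for all movement. Mild dopamine antagonism can spare such responses while depressing spontaneous activity, probably through some protection gained in training. More replicates can't rescue an endpoint that doesn't respond.

Our rats might sprint normally at the buzzer yet potter less in the pen, giving me a narrow confidence interval around a misleading zero. I'm extrapolating from mice on sulpiride, so this needs a pilot.

I won't fix the number from run times alone, since preserved running wouldn't show preserved activity. I'll get pen beam breaks per minute from repeated vehicle sessions, estimate their within-rat variance, and power that endpoint separately for a 15% change. The drug pilot will record both measures to see whether they diverge, and the study will use the larger of the two sample sizes.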